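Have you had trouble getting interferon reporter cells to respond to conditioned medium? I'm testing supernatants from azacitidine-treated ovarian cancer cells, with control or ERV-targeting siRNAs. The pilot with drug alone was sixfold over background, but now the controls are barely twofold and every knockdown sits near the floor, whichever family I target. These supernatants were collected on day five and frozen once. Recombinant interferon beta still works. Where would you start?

I'd start with the producer cells, because my best bet is that adding transfection has weakened the azacitidine response. The drug needs dividing cells to demethylate DNA, and transfection can slow growth or leave fewer cells secreting. With controls at only twofold, you can't yet tell whether the knockdowns are specific.

Run drug alone, drug plus lipid, and drug plus control siRNA alongside vehicle. On day five, count the cells, collect RNA for IFNB1, IFNL1 and ISG15, and test each supernatant fresh and after one freeze.

If only the transfected wells are weak, reduce the lipid, use about 10 nM siRNA, and separate transfection from dosing by a day. If drug alone also fails to induce the transcripts, replace the azacitidine and add it fresh daily, since it degrades within hours in medium. If induction is good but the supernatant is weak, collect in less volume for 48 hours without a medium change, and try day seven too. One freeze is usually tolerated, but use fresh supernatant if it wins.

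Also titrate interferon beta in both fresh and conditioned medium, since a saturating dose can hide lost sensitivity or inhibition. Should the window stay narrow, use ISG qPCR in the producers as your main readout, backed by a high-sensitivity interferon beta ELISA.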